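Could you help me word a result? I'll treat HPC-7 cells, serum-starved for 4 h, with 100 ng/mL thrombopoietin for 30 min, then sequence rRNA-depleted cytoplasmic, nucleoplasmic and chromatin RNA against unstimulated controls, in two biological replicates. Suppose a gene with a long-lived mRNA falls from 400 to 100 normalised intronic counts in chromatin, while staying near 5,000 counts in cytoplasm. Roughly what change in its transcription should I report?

Intronic RNA in chromatin is generally made and removed within minutes, so its abundance tracks recent transcription. A fall from 400 to 100 is a ratio of 0.25. The steady cytoplasmic count is compatible with this: for an illustrative eight-hour half-life, a 75% cut in synthesis would lower the mRNA pool by only about 3% in 30 minutes.

The comparison does assume that intron lifetime cancels between conditions. Faster splicing or elongation could lower intronic counts without reducing the number of transcripts started. To explain the whole result, however, thrombopoietin would have to shorten that lifetime about fourfold, which is much less likely than repression if the decline extends across the gene's introns. In a very long gene, polymerases that started before stimulation could still be travelling, making the measured fall an underestimate.

Normalisation must also cancel. Strongly induced genes can take a larger share of the chromatin library, and fractionation efficiency can vary. Either would have to depress intronic counts generally by about fourfold to create this result. That is implausible with matched preparations and scaling to the bulk of genes, and similar intronic signal at most other genes would support that scaling.

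The result should be reported as a roughly fourfold, or 75%, reduction in transcription. Suitable wording would be: “After 30 minutes of thrombopoietin, nascent transcription, estimated from chromatin-associated intronic reads, fell approximately fourfold relative to unstimulated cells, while cytoplasmic mRNA was essentially unchanged, consistent with its long half-life.”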